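A step chosen for one transformation may perform another, and leave products that get misidentified. My reading today offered two examples.

When a kinase phosphorylates a peptide fused to the binding protein 14-3-3, the connecting linker can end up bound in the peptide's place. Probably the kinase has modified a linker serine as well. A blurry crystallographic map then encourages the wrong assignment.

When hydrochloric acid unmasks a very electron-rich brominated ring, some molecules can lose bromine or acquire chlorine, probably because the bromination is reversible. Switching to hydrogen bromide is intended to make any exchange give back the desired compound.

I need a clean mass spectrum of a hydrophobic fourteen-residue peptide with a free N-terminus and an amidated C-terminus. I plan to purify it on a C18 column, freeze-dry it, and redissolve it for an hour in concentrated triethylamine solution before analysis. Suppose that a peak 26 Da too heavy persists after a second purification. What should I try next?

Redissolving comes after every purification, so whatever it makes would be made again each time. The base sits where the kinase and acid did, and my N-terminus is as available as that serine or bromine. I would keep underrating the purity and wasting peptide on columns.

The difference is that a contaminant does this chemistry. Acetaldehyde in triethylamine adds 26.016 Da to N-termini, and neither a new bottle nor distillation is a dependable cure. I'll therefore trap it, stirring 7–9 mol% n-propylamine into the base and allowing 20 minutes at room temperature before adding peptide. Alongside, I'll run portions with untreated base and without base. If only the untreated base gives the heavy peak, I'll adopt the pretreatment and stop repurifying.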